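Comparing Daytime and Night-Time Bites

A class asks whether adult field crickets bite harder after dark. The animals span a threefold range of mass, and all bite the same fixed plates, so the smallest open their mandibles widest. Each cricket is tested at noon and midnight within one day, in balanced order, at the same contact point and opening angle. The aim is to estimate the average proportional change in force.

Size-specific optimal angles matter when peak force is compared across body sizes, since each size may bite at a different fraction of its maximum. Here each cricket is compared with itself, with its size and jaw position unchanged. Whatever fraction its geometry allows appears in both readings and cancels in their ratio.

The ordinary paired analysis is therefore appropriate. Calculate ln(night force/day force) for each animal, find the mean and its t-based confidence interval, and exponentiate to obtain the proportional change. No force-angle curves are required.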